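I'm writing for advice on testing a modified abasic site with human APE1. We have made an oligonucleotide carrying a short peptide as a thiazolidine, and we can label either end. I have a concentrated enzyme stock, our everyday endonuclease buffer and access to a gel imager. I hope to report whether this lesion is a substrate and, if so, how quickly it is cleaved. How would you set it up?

A quick run in everyday buffer would probably have you calling a cleavable lesion resistant. With 10 mM MgCl2 at pH 7.5, micromolar APE1 achieves very little in an hour.

Keep that condition for comparison, and add 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Supplement both with 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Low magnesium is the crucial part, but stray EDTA can remove it altogether, so check your stocks.

Anneal immediately beforehand, titrate 0.1 to 600 nM enzyme at 30°C, and sample at 0, 5, 10, 20, 30 and 40 minutes. Expect saturation near 20 nM in low magnesium, after which only longer incubation helps. Plot ln(fraction of adduct remaining) against time, fitting distinct phases separately. The slope is −k, and the half-life is 0.693/k.

Accept incision when loss exceeds no-enzyme and EDTA controls and 3′ labelling reveals a fragment slower than the plain abasic product. Reserve "resistant" for failure in both buffers after prolonged excess enzyme, with an abasic control cut. State the buffer, and make no claim about intact protein crosslinks or cells.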